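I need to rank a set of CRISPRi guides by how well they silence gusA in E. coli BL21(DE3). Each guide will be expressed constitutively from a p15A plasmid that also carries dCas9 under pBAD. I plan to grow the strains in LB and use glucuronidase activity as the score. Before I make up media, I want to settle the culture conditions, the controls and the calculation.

My scores will come from the gap between two activities. Glucuronide switches gusA on, and a good guide pulls it back toward baseline. I need that gap to be wide.

My reflex would be to add 0.2% arabinose for dCas9. In this system, though, that leaves GusA low even with no guide and with glucuronide present, so a poor guide could look excellent. A matched no-guide control would expose the loss, but it wouldn't give me my range back.

The main thing, then, is to leave arabinose out. The best guides give about 100-fold knockdown anyway, probably because pBAD leaks enough dCas9. I won't let a Western decide this, since a robust band appears only with induction.

Here is my pilot. I'll pick a few guides against the non-template strand within about 500 bp of the start codon and grow them overnight alongside a no-guide strain. I'll dilute each 1:50 into selective LB with 1 mM p-nitrophenyl glucuronide (pNPG) and no added sugar. Each gets a parallel culture with 0.2% arabinose, and one extra no-guide culture gets neither pNPG nor sugar, to mark the baseline. After 3 hours at 37°C, I'll wash and permeabilize the cells and assay GusA, correcting for cell density.

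I'll read the controls first. Without arabinose, pNPG should lift no-guide activity roughly 100-fold. If arabinose lowers that activity, it is confounding the assay. Next I'll calculate fold knockdown as no-guide activity divided by guide activity, using the pNPG cultures without sugar.

Should every guide be weak, my first try will be to titrate arabinose upward from very low doses. There may be no useful dose, so I'll accept one only if it improves knockdown and preserves no-guide activity. If the good guides land near baseline, I'll run the entire set without arabinose.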